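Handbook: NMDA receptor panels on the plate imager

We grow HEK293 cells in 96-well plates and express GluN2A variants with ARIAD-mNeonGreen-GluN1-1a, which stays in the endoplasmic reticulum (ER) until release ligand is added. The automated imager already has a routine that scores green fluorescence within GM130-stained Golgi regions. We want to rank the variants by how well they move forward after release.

Rank by surface staining. Wild-type GluN1/GluN2A can reach the membrane within an hour without detectably collecting in the Golgi, so the existing routine could score healthy and retained receptors alike.

1. Transfect tagged GluN1-1a and untagged GluN2A at 1:2. Tagging GluN2A instead risks leakage.
2. About 24 hours later, give 1 µM ligand for 60 minutes, allowing time for delivery. Reserve untreated wells for every variant to reveal leaks.
3. Fix for seven minutes in 4% paraformaldehyde, apply anti-mNeonGreen and a far-red secondary, and refix. Omit detergent so that only surface receptors stain.
4. Divide each cell's background-subtracted far-red signal by its green fluorescence to correct for expression, then normalize to released wild type.
5. Collect at least 50 cells per condition across independent transfections, because expression varies. Analyze log values by variant and ligand.

Golgi findings are limited and differ between labs, so include GluN1/GluN3A wells stained for GM130 at 0 and 30 minutes. If their score rises while wild-type GluN1/GluN2A stays flat yet reaches the surface, keep this procedure.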